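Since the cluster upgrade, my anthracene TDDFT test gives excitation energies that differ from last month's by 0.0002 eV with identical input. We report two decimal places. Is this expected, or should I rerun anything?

Yes, this is expected, and you don't need to rerun anything. A shift of 0.0002 eV is fifty times smaller than your last reported digit. New processors, compilers or math libraries change the order of arithmetic, so iterative solvers can stop at slightly different points, and a new program version may adjust default grids or thresholds.

At most, a value on a rounding boundary will change by one in the last digit. Note the program version, keep the new output as your reference test, and carry on using old and new results together.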